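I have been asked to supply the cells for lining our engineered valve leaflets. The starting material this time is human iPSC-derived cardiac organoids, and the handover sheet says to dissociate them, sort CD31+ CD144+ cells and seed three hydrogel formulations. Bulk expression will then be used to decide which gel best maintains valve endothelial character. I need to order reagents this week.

What would I actually be seeding? Those two antigens occur on vascular endothelium as well as endocardium. A gel that simply favors attachment of vascular cells could appear to erase valve character. I need to remove them beforehand.

My first thought is NPR3, but that would give me chamber endocardium while discarding valve endothelium, which lacks it. LEPR is enriched in both, and CLDN5 picks out the vascular cells. So I will seed live, single CD144+ LEPR+ CLDN5− cells and hold back the CLDN5+ population for comparison.

The order needs a viability dye and antibodies that bind outside the membrane. Many CLDN5 clones recognize the intracellular tail, which would fool me into thinking I had no vascular cells. I will try mine on living vascular endothelium and budget cells for fluorescence-minus-one controls.

I cannot assume that this little-tested gate transfers to organoids. A small run comes first, with qPCR for endocardial ART4 and TMEM108 and vascular A2M and PREX2. Until we benchmark against primary valve cells, my tubes will say "endocardial-enriched".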